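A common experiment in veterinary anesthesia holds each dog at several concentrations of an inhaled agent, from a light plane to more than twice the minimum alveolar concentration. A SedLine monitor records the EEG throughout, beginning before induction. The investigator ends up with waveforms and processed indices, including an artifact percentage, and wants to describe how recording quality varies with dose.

Artifact percentage cannot be read simply as recording quality. Wakefulness and movement raise it moderately, and continuous anesthetic EEG brings it near zero. Heavily suppressed EEG, however, is sometimes flagged in a motionless dog, so discarding flagged epochs can erase the deepest anesthesia.

Low artifact does not exclude heavy suppression either. At peak suppression, average artifact may lie well above the awake value with sevoflurane, yet below it with isoflurane or propofol. The difference is unexplained and the evidence thin, so pilot your own protocol.

Export artifact, suppression ratio, muscle activity and raw EEG together. Summarize each dog at each dose, and plot artifact against the other two indices within dogs. Above all, inspect the flagged waveforms. A nearly flat trace with quiet muscles and acceptable impedance suggests suppression and calls for checking dose and blood pressure. High muscle activity suggests movement, and poor impedance suggests an electrode fault.

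Verify the suppression ratio from the waveform as 100 × suppressed time / total time. Report losses at each dose, and give results with and without exclusions.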